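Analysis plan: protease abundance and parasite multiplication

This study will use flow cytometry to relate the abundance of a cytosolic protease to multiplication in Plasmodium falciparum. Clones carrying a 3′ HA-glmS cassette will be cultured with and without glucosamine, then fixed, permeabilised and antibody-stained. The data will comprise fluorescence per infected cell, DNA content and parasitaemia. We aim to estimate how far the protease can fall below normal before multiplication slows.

The primary measure will be background-subtracted fluorescence in treated clones divided by that in the untreated, untagged parent, at matched stages. Staining will use an antibody against the native protease. Parent and clones will each be followed with and without glucosamine for three cycles.

Anti-HA cannot reveal whether tagging has moved the starting level. At pfut, the cassette more than doubles expression, so a steep drop can leave nearly normal protein. The frequency of shifts elsewhere is not established. We will assess tolerance of depletion only in clones that fall well below the parent.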